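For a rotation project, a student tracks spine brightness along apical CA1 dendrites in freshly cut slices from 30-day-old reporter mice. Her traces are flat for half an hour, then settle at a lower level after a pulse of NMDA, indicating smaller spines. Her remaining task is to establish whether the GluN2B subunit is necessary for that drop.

A quick test with Ro 25-6981 would wrongly declare GluN2B dispensable. To see why, separate two consequences of agonist binding: the channel conducts, and GluN2B's tail signals shrinkage. Her traces report the second, which continues even when this allosteric inhibitor halves the first. Since both start with binding, she should block GluN2B's glutamate site competitively.

She should therefore introduce 2 µM conantokin-G 40 minutes before recording and never wash it out. Traces that stay much nearer baseline than vehicle controls, 50–60 minutes after NMDA and across animals, would support a GluN2B requirement.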